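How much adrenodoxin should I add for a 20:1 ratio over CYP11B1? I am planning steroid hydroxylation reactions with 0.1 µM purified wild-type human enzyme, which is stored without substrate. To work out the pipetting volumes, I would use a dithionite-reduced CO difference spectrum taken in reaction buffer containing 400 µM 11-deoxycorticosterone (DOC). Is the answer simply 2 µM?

A CO difference signal arises when dithionite turns ferric heme into ferrous heme and CO binds to it, so it counts only molecules that complete both steps. With CYP11B1 saturated in DOC, reduction is partial. Your stock could therefore read low, leaving you with extra P450 in each reaction and a ratio below 20:1.

Settle the stock concentration first. Dilute an aliquot to around 1 µM, add 400 µM DOC, and leave out dithionite. Once you see the high-spin maximum near 392 nm, divide A393 by 0.096 to get µM in a 1 cm cuvette, then multiply by your dilution factor.

For a CO measurement, give a substrate-free aliquot 5 mM Cymal-5, followed by dithionite and then CO. This allows complete conversion of wild type. Scan after each addition, looking for a final absolute peak near 448 nm and none at 392 or 420 nm. Subtract the reduced scan and compare (ΔA450 − ΔA490) / 0.091 with the ferric result.

Cymal-5 might disturb catalysis, so confine it to that cuvette. Dispense 0.1 µM enzyme according to A393, and then add your 2 µM adrenodoxin.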